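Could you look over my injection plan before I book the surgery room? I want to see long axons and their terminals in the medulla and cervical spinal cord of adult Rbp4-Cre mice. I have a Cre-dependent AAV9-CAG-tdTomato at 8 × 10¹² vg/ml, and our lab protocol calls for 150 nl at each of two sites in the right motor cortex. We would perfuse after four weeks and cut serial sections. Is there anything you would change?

The usual way to fill long axons is to inject fairly concentrated virus and wait about a month, and that can go wrong when the pipette is in the ventrolateral medulla. AAV delivered there has been reported to cause sudden toxicity after two to three weeks, before the tissue is ready. People tracing from the nucleus ambiguus therefore dilute AAV9-CAG reporters to about 1–2 × 10¹² vg/ml and make three 50 nl deposits.

Your virus goes into motor cortex. The medulla is only a place where you will image axons, so that concern gives you no reason to lower the dose. Go ahead with your lab's protocol.

1. Inject 150 nl slowly at each site, which delivers 1.2 × 10⁹ vg per site, and pause before withdrawing.
2. Give your normal postoperative care and welfare checks.
3. Include a Cre-negative littermate to check for leaky expression.
4. Perfuse at four weeks, confirm that the labeled cell bodies lie in layer 5, and follow their axons through the pyramids into the cord.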